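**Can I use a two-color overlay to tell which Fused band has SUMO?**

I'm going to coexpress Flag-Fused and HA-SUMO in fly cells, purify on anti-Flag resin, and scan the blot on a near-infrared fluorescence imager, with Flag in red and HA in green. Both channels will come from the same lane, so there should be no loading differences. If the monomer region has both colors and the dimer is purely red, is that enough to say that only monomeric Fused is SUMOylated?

Each color arises where an antibody binds an accessible epitope, so a red-only band tells you that anti-HA did not bind detectably. The SDS-resistant Fused dimer carries SUMO but shields it from antibodies, and this happens with epitope-tagged SUMO as well. It also hides pS482 while leaving pT158/S159 exposed, so a good signal in one channel cannot vouch for the other. Fluorescence imaging does nothing to change that access.

Make your overlay from dissociated dimer. Run the Flag eluate on an SDS gel, find the dimer against the ladder, and cut it out so that free monomer won't contaminate the answer. Electroelute, concentrate, and let the protein sit in 2× SDS loading buffer in a −18°C freezer for 4 to 8 days.

Now blot it next to the same amount of intact isolated dimer. Check that red marks a dimer in the intact lane and a monomer in the treated one. With that confirmed, a higher green-to-red ratio after treatment reveals SUMO that the dimer was concealing. Use the treated lane to make your call.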